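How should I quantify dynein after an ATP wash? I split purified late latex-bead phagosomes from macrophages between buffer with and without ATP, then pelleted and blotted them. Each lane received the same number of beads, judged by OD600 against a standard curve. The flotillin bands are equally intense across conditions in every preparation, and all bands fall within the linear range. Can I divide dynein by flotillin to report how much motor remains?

Yes, that ratio is appropriate here.

It goes wrong when a treatment removes the reference. For example, extracting cholesterol from isolated late phagosomes can release around half their flotillin and Rab7 while dynein merely spreads out on the membrane. Dividing by either protein then suggests twice as much motor, even as transport falters with none lost. Reports on that behavior are mixed, so anyone extracting cholesterol should check each protein per bead.

Your lanes contain equal bead numbers and give equal flotillin signals. The reference is therefore fully retained, and you can proceed normally.

1. Subtract local background from each dynein and flotillin band, using the same procedure for every lane and the exposures you already know are linear.

2. Divide the dynein signal by the flotillin signal in the same lane. This corrects small differences in loading.

3. Divide the ratio for the ATP sample by the ratio for its paired buffer control on the same blot. The result equals the fraction of dynein retained divided by the fraction of flotillin retained. Since your denominator is 1, it gives dynein retention directly.

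4. Multiply by 100 to express the result as the percentage remaining. Calculate one value for each independent preparation, averaging any repeated lanes first.

5. Plot those values with their mean and a confidence interval. If you want a significance test, compare the log ratios as pairs, because each preparation supplied both conditions.

6. Show the flotillin signal per bead alongside, so readers can see that the reference held steady. Repeat that check if you later change the wash.

A value below 100% then means that less dynein remains on each phagosome, on average, after the ATP wash. You need no extra imaging or force measurements to answer that question.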